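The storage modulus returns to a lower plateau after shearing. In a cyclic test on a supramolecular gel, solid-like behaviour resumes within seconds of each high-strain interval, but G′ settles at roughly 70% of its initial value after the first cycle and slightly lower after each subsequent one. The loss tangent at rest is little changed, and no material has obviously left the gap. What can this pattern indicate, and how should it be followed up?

This usually indicates partial recovery: junctions reform quickly, but broken fibres regrow slowly or not at all. The unchanged loss tangent suggests a similar network with fewer load-bearing strands, although lost plate contact can look the same.

Use a fresh loading for each check:

- Extend one rest to an hour or more. A continuing rise means slow healing, while a plateau suggests lasting damage.
- Repeat with serrated plates at two gaps, watching the rim. Better or gap-dependent recovery points to slip or fracture.
- Run a low-strain control with a solvent trap to reveal drift.
- If the gel is thermoreversible, melt and reset it after cycling. Full restoration argues against degradation or sample loss.
- If it is fibrillar and will be spread or injected, compare steps to 100% and about 700%. Moderate yielding may spare fibres, so recovery could be much poorer at higher strain.

If the deficit persists, report rapid, partial recovery, stating the strain, interval lengths and percentage of the original G′ per cycle.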